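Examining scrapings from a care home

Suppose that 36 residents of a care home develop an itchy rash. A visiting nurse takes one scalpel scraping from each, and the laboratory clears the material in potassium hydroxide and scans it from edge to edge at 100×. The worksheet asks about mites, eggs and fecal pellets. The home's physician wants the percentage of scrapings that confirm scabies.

Add two categories before reading begins. Mite fragments are detached legs, pieces bearing mouthparts, or other body pieces. Eggshell fragments are V-shaped split shells, boat-shaped halves, slivers or scraps, the last two deserving a second opinion. Cutting and hatching often leave nothing intact, so the original worksheet could miss up to roughly one positive in three. That figure is uncertain and should be checked locally. Divide the slides with any accepted finding by 36, repeat using only the original three categories, and report both percentages.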